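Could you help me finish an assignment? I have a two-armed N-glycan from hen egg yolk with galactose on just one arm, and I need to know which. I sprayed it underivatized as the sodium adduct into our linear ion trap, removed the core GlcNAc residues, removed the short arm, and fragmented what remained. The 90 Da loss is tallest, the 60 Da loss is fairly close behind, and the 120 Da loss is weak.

The usual reading takes a tallest 90 Da loss as 1→3, but that ignores how the ion was made. A 1→6 linkage normally loses 60, 90 and 120 Da at about 5:3.5:1, yet gives about 4:6:1 when the 3-arm was cleaved last. Your spectrum therefore fits galactose on the 6-arm, with no mixture needed. Assign 1→3 only if the 90 Da loss is at least five times each of the others. Restart from the intact glycan, remove the core last, and look for 5:3.5:1. These ratios rest on limited evidence, so verify them with a known standard.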